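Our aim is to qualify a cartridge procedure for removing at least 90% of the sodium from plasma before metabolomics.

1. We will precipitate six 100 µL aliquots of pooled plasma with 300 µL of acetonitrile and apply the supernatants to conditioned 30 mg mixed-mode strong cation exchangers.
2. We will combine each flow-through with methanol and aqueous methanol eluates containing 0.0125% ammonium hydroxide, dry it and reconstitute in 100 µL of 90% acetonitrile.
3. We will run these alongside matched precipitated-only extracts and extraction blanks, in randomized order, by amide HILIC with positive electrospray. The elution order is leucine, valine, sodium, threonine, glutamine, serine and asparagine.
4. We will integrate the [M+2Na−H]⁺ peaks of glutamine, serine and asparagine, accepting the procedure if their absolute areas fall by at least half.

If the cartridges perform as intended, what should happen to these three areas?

The [M+2Na−H]⁺ ions form in the electrospray source, so their abundance depends on the sodium arriving there with each amino acid. The column separates sodium from the analytes first. In the stated order, it emerges between valine and threonine, while glutamine, serine and asparagine all come later, beyond threonine. The outline therefore monitors three compounds that may encounter little of the plasma sodium even without cleanup.

Could the sodium peak tail far enough to reach them? Plasma contains a great deal of sodium, so I cannot exclude that, particularly for glutamine. But the order alone does not establish overlap, and the acceptance rule needs it for all three. Away from that peak, adducts can draw on background sodium from solvents, glassware and the instrument, which the cartridge does not remove. Their areas could then stay level after excellent desalting, or even rise if cleanup relieves ion suppression.

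I also wonder about the cartridge chemistry. Very dilute ammonia is a reasonable way to recover amino acids while leaving sodium bound, and I am assuming that it works as intended. If recovery were poor, though, all three absolute areas would fall whether or not sodium had been removed. The rule could thus reject a good procedure and accept one that simply loses analyte. Randomization makes drift an unlikely explanation for a difference, and the blanks should reveal contamination from extraction, but neither connects these areas to the percentage of sodium removed.

My expectation is that the three areas will stay broadly similar or increase, with no dependable fall by half. I am only moderately sure of the direction without seeing the sodium tail, but quite sure that this criterion cannot demonstrate 90% removal. I would replace step four with direct sodium measurement by flame photometry or ICP in the treated and precipitated-only extracts, accepting a blank-corrected reduction of at least 90%. I would also check amino acid recovery with labeled standards, so that successful desalting does not conceal loss of the metabolites.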